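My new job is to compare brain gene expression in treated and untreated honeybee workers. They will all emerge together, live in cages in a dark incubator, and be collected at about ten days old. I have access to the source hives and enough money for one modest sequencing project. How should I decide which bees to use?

I can't trust age alone. By day 8, darkness notwithstanding, my bees will be split into nurse-like and forager-like states, which differ in about tenfold more brain genes than microbiota treatments do. A lopsided draw could fake or bury my effect.

I'll sample randomly across many cages, freeze brains and carcasses at −80°C, and cluster cuticular hydrocarbon profiles with those of hive nurses and pollen foragers. If both states appear, I'll classify before picking brains and try balancing the groups. That may not help, and would trim any effect acting through state, so I'll start with a small batch.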